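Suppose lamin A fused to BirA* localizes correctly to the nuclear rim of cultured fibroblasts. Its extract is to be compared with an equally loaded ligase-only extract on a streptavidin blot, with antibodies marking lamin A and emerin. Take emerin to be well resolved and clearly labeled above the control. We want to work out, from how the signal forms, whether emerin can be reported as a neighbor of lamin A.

Begin with a single emerin molecule. To contribute to the band, it must encounter activated biotin, accept it on an exposed lysine and remain in the material loaded. As rough bookkeeping, we can write:

Band signal ≈ background + amount of protein × exposure to the bait's ligase × ease of labeling × fraction recovered.

Only the exposure term carries information about proximity. Subtracting background leaves a product of four terms, and a small product does not reveal which term is small. This is why a weak band cannot exclude a neighbor. In isolated Dictyostelium centrosomes, γ-tubulin is faint even with BirA* attached to it, while that fusion labels CDK5RAP2 strongly. When an expected partner is faint, one therefore moves the ligase onto it and looks for label on the former bait.

Now consider a product clearly greater than zero. None of its terms can be zero, including exposure. Scarcity, reluctant labeling or loss from the sample could shrink a real signal, but could not create one.

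Emerin falls into this second case, because it is clearly labeled above the control. The ordinary reading follows in four steps.

First, use the nuclear rim localization to establish that the enzyme is working where lamin A belongs. Second, match the streptavidin band to the emerin antibody signal, separate from the fusion. Third, compare that position with the equally loaded control, which estimates labeling by untargeted ligase. Fourth, attribute the clear excess to emerin having been within labeling range of the bait. This supports proximity without measuring a distance or requiring direct binding.

None of these steps needs a second fusion or a comparison with the strength of lamin A's own band. Report emerin as a neighbor from this one direction.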